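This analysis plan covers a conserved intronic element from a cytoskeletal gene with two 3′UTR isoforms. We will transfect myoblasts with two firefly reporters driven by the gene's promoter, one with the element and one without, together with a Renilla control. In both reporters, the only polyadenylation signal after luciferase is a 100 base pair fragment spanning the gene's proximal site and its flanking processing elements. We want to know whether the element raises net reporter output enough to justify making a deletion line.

We will use the ordinary two-construct comparison. Reporters for genes with alternative 3′UTRs can give false negatives when they end in the SV40 site, which is cleaved so efficiently that an enhancer has no room to improve processing. These reporters end in the gene's own proximal site. Gains in transcription or in cleavage at that site can both reach the readout, so our question needs no additional pair.

First, we will introduce equimolar reporter DNA in four independent experiments, with three wells per construct. Renilla and total DNA will be held constant. Every plate will include mock-transfected wells and a known active enhancer control.

Second, we will check quality before comparing the constructs. A plate will be repeated if its positive control fails or its readings fall outside the linear range. Wells with Renilla near background will be excluded as failed transfections.

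Third, we will subtract background from each channel, calculate firefly divided by Renilla, and average the log2 ratios for each construct within an experiment. The independent experiment is the unit of replication.

Fourth, we will subtract the value without the element from the value with it. We will calculate the mean of these paired differences and its 95% t interval, then raise two to those values to express them as fold changes.

Fifth, we will proceed to deletion if the estimate is at least 1.5-fold and the interval lies above one. An interval wholly below 1.5 will count against a useful gain under these conditions. Other outcomes will be called inconclusive.

Finally, we will describe the result as a change in net output, without assigning a mechanism. Any deletion line will be assessed for both isoforms and total mRNA, at rest and under conditions that activate the element, because a brighter reporter does not guarantee more endogenous message or protein.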